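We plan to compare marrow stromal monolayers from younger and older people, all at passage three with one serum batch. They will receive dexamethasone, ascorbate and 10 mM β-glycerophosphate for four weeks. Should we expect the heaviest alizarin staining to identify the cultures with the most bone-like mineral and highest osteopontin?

Serum variation is the familiar objection, but your single batch removes it. What stands out is one large dose of a building material, since forced assembly often trades quality for bulk. Light-curable peptide fibres, for instance, can cure worse when acid drives them together, probably through unsuitable packing.

Phosphate supplies that pressure in your wells, so the reddest may hold the poorest mineral. Its release from β-glycerophosphate also varies with donor, culture age and feeding, and it alters osteopontin itself. You could mistake unequal exposure for ageing.

Give everyone 3 mM sodium phosphate at pH 7.4 instead. The evidence from different labs conflicts, so check spent medium for steady phosphate, and assay acid extracts colorimetrically for both ions. However strong the stain, read a molar calcium-to-phosphate ratio well under 1.63 as likely precipitation.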